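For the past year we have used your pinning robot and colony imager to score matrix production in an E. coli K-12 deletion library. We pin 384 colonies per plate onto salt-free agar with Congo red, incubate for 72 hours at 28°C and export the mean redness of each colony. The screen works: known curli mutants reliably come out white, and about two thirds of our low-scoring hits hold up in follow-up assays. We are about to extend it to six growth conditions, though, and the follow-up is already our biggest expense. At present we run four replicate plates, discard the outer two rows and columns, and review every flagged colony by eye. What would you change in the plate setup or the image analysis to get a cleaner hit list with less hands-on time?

I would first replace raw mean redness with a score corrected for colony size and plate position. Slow growers are probably a large share of your false hits, because immature colonies look pale. You can test this without pouring a plate: reanalyse last year's images and see whether the new score separates confirmed hits from failed ones.

Take the median colour within each colony, excluding the rim and any glare, and use a measure less sensitive to brightness, such as a* in Lab colour space. Normalise to the plate median, correct for smooth spatial trends, then fit redness against colony area and score the residual. Keep very small colonies in a separate poor-growth list so that real matrix mutants among them aren't lost.

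Next, automate the easy calls. Start by accepting strains with a robust z-score below minus three in at least three of four replicates, then tune that cutoff against your follow-up results. Review only borderline scores, discordant replicates and misshapen colonies.

On the plates, fill the outer two rows and columns with wild type, leaving 240 inner positions, and scatter a dozen parent colonies and a few csgA and csgD controls among the mutants. Change the layout between replicates if you can, because identical layouts repeat the same neighbour effects. Keep agar volume, drying time, dye lot and camera settings fixed. Try dropping one replicate from your old data too. If the hit list barely changes, three plates will do, with two required to agree.

Before scaling up, pilot one plate of controls and known hits in each condition, imaging at 48, 72 and 96 hours. Score each condition separately, since salt or 37°C can suppress curli enough to leave little signal, and acidity shifts the dye's colour.

Finally, re-pin all candidates at 96 density from fresh cultures before the expensive follow-up. That cheap extra round should remove many crowding and pinning artefacts. Include a matching plate without dye, since Congo red may inhibit some envelope mutants and leave them pale despite normal matrix production. For any that grow poorly only on dye, confirm sensitivity by plating dilutions on both media, and judge their matrix by another method.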